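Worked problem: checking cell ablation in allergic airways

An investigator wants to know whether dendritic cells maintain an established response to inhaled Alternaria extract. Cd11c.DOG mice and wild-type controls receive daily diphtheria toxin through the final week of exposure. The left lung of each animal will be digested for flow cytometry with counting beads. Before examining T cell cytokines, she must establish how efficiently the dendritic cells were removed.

Efficiency must be measured within subsets. Sustained CD11c-directed ablation in an inflamed lung can leave more CD64+ inflammatory DCs than controls have, even as conventional DCs disappear. Expect little or no decline in either the MHCII+CD11c+ or the CD11b+ total.

First, exclude macrophages by combined markers, preserving CD64+ DCs. Next, resolve XCR1+ cDC1s and partition the CD11b+ fraction into CD26-high cDC2s and CD26-low CD64+ inflammatory DCs. Identify Mgl2+ cDC2s using boundaries from inflamed controls, since inflammatory DCs can carry a little Mgl2.

For each population, compute 1 − (mean treated count / mean control count). A negative value means expansion. Substantial losses of cDC1s and Mgl2+ cDC2s establish depletion even when totals are level. Plasmacytoid DCs and alveolar macrophages should also decline.

Because support for this pattern comes from one strain and model at one time point, display subset numbers and proportions beside the totals to see whether the changes cancel. Interpret the cytokines as a response to altered DC composition with fewer alveolar macrophages.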